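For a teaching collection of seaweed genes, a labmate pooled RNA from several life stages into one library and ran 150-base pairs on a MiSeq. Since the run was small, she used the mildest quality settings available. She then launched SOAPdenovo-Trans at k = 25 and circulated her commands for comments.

Retrim strictly: after Rcorrector, have Trimmomatic clip adapters and apply `SLIDINGWINDOW:4:15 MINLEN:30`. Losing about a quarter of the reads is tolerable, because barely trimmed input can halve the BUSCO genes this assembler finds at k = 25. Saving every read pays off, modestly, with Trinity or Trans-ABySS. Once the reads are strictly filtered, SOAPdenovo-Trans at k = 21 or several k-mers can be at least as complete as Trinity. These settings are not established for a small MiSeq run, so score those alternatives and the original with BUSCO.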